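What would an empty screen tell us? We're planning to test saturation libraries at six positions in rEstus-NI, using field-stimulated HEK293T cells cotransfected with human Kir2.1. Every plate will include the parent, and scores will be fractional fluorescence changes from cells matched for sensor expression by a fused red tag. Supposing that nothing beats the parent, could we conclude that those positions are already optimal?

Best answer: People will ask about uneven sensor expression, but your red-tag matching handles that. Look instead at the supporting protein present in every well. A screen rewards performance in its own environment, and if part of that environment hinders some candidates more than others, you select for withstanding it, whether you meant to or not.

Kir2.1 is such a hindrance. Point mutants that are comparable alone can forfeit as little as 15% or as much as 65% of their signal beside it. A better but more susceptible sensor could score below the parent, and you would write off a useful position. Parent controls cannot cancel a penalty that differs by variant, and retesting winners never recovers what you discarded.

The channel both flattens ASAP-type curves and moves them positive, even at controlled voltage. A nonconducting version suppresses equally, so the cause is probably contact with the sensor. Replace it before screening. Start with chicken Kir2.2, titrating DNA against measured resting potential. Clamp the parent and several variants from −120 to +80 mV with and without it, normalizing to −120 mV. Calculate ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Commit the libraries only if losses and midpoint shifts are small and the rankings hold.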